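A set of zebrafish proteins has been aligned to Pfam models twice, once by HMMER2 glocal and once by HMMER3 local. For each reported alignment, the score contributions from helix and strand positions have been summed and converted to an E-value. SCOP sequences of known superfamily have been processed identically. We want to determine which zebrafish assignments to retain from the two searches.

Only reported alignments get rescored. Therefore, for program p, the relevant error rate is

Fₚ(t) = P(core E ≤ t | wrong superfamily, reported by p).

HMMER3 reports prefiltered, high-scoring fragments, whereas HMMER2 includes poor full-length alignments. This probably helps explain why HMMER3's F is higher at a given t, although the cause is unconfirmed. Equal cutoffs thus give unequal rates.

Estimate each Fₚ as the fraction of that program's wrong-superfamily SCOP hits passing t, then solve Fₚ(t) = your target separately. Expect HMMER3's solution to be roughly 100 to 1,000 times smaller.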